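Can equal treatment make an unfair test? When accessible DNA is tagged enzymatically, the standard temperature favours unfixed nuclei. Heating the reaction weakens their promoter signal but strengthens that of fixed nuclei, possibly because crosslinks protect them.

Likewise, standard culture medium draws embryos from the anthers of some eggplant lines and only callus from others. The apparent failures can yield embryos on a different medium, for reasons still unknown. Each default rewards the material it happens to fit.

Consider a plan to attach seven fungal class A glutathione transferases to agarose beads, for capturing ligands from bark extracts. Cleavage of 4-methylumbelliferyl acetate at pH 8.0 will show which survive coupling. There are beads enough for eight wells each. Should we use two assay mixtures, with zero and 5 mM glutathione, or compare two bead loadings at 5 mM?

The isoforms are the differing material, and glutathione is the default. Changing the loading leaves that default untouched, so coupling could be blamed for inactivity caused by the assay.

Choose the two mixtures. In solution, these enzymes can cleave the ester slowly without glutathione, whose addition speeds some and leaves others undetectable, probably owing to overlapping sites. Use about 2 µM enzyme and 200 µM ester for an hour, with enzyme-free beads as a blank for each mixture and soluble enzyme as a reference. Credit activity in either mixture, then use inhibition of the glutathione-free reaction to check that the beads bind ligands.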